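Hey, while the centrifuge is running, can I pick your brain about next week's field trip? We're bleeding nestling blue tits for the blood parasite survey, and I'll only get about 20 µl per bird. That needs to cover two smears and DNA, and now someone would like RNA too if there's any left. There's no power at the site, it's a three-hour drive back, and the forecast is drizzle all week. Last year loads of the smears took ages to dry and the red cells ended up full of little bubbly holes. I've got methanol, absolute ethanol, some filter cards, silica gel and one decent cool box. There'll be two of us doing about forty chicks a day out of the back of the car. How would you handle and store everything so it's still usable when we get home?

I'd do smears first, DNA second and RNA only from leftovers. Last year's holes were almost certainly water artefact from slow drying or damp methanol.

1. Make both smears immediately, using 2 to 3 µl each. Dry them within seconds with a battery fan inside the car, running the heater if needed. Keep slides slightly warm so they don't mist.
2. Fix dry smears in absolute methanol for one minute. Keep it capped, replace it daily and use it with the boot open. Once dry, box them with silica gel, outside the cool box. Stain with Giemsa within a few days.
3. Put about 10 µl into 0.5 ml of absolute ethanol in a screw-cap tube and shake. That's plenty with nucleated red cells, and it travels fine unchilled. Freeze it at home. Cards are your backup, as they'll dry slowly.
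4. For RNA, get some RNAlater and prefill tubes with 100 µl for the remaining 5 µl or so. Mix immediately, keep on ice packs, refrigerate overnight and freeze. Without a stabiliser, I'd skip RNA.

Prelabel everything, using pencil on slides, and have one person bleed while the other smears. Take a field microscope and some Giemsa if you can, or check the first day's smears that evening, so you catch any holes early.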